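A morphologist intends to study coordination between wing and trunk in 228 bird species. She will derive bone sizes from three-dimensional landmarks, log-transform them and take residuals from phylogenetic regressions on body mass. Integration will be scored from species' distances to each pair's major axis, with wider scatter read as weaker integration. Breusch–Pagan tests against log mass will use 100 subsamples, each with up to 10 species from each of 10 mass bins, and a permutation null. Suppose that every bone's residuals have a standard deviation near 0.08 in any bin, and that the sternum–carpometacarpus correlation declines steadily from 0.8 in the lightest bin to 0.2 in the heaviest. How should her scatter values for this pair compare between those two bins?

Scatter about a major axis depends on both the correlation and the variability of the two traits. When both have standard deviation s and a positive correlation r, the major axis has a slope of 1, and the variance perpendicular to it is s²(1 − r).

This means that scatter could widen with mass simply because relative bone sizes become more variable, with no loss of integration. To mimic the stated change in correlation, the standard deviation would have to double between the lightest and heaviest bins. It stays near 0.08 for every bone in every bin, so that explanation does not apply. A pooled axis could also inflate distances in bins whose own axes point elsewhere, but equal variances and positive correlations keep every bin's expected slope near 1.

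In the lightest bin, the standard deviation of signed perpendicular distances is 0.08 × √0.2, or about 0.036. In the heaviest, it is 0.08 × √0.8, or about 0.072. If the residuals are roughly normal, the corresponding mean absolute distances are about 0.029 and 0.057 log units.

Her scatter values should therefore be about twice as large in the heaviest bin as in the lightest, or four times as large in variance. Individual subsamples will vary around that ratio, but the Breusch–Pagan analysis should tend to show scatter increasing with mass, and she would be right to read this as weaker sternum–carpometacarpus integration in heavier birds.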